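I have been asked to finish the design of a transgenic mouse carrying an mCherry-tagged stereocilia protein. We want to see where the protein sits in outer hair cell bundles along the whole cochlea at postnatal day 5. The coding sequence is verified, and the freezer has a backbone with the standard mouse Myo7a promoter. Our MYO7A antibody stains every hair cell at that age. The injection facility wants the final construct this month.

Before cloning, I need to know which transcript that fragment belongs to. It comes from around the first exon, so it follows only the canonical isoform, whereas our antibody sees several isoforms together. I should expect bright inner hair cells, dim apical outer hair cells, scattered positives in the middle turn and essentially nothing in basal outer hair cells. Their MYO7A probably comes from another start site. Since the gradient belongs to the isoform itself, insulators or extra founders are unlikely to help.

So I will replace the promoter. My construct will run CAG, a loxP-flanked stop cassette, the tagged coding sequence and polyA, and I will cross carriers to Atoh1-Cre. Myo15-Cre starts around day 4, which leaves too little time, and prestin drivers are also postnatal.

This design rests on general practice, so I still have to test it. At day 5, I will image all three turns with identical settings, scoring inner and outer hair cells separately for the fraction positive and for mCherry intensity divided by MYO6 staining. Basal outer hair cells will decide which line I keep.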